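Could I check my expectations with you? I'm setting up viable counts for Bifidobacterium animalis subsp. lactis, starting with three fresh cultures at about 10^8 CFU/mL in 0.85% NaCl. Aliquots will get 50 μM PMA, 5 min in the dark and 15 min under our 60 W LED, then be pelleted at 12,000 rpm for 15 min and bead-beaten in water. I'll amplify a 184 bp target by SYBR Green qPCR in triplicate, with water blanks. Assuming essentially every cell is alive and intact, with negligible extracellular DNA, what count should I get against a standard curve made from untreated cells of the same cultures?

I'll start with what PMA needs from a sample. The method was worked out on bacterial suspensions, and it relies on living cells excluding the dye, light reaching the whole sample, and treated cells releasing DNA as readily as the standards. Your Bifidobacterium is a Gram-positive organism with a conventional membrane, and at 10^8 CFU/mL in saline the suspension is only mildly turbid. Its tough wall may limit lysis, and its cells can clump, but both effects should cancel against standards from the same cultures extracted the same way.

My first question is whether an anaerobe stays intact through about 20 minutes of handling in air, mostly under a bright lamp. To lower the count twofold, roughly half the cells would have to become permeable before illumination ends. This subspecies is unusually oxygen tolerant for a bifidobacterium, and 50 μM PMA is an ordinary dose, so I'd expect far less damage than that. Provided the lamp doesn't heat the tubes appreciably, which a chilled block prevents, I see little reason for them to leak.

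I also wonder about dye carried into the bead-beating step, since there is no wash and it could meet freshly released DNA. However, 15 minutes of strong illumination should convert nearly all the free azide into products that can no longer crosslink, and most of those leave with the supernatant. The trace remaining would have to block a large share of a short, 184 bp target or noticeably inhibit the PCR, and neither seems likely.

So I'd expect about 10^8 CFU equivalents per mL, essentially matching the untreated aliquots once volumes and dilutions are accounted for. A slight delay, roughly a few tenths of a cycle, would be unsurprising from handling and dye exposure, but it would not change that expectation.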